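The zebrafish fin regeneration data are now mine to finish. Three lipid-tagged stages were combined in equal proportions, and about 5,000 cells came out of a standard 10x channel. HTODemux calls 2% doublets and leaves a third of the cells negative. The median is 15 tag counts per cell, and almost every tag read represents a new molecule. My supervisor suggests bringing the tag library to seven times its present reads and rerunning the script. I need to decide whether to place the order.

Could extra reads make these calls worse? That concern arises when HTODemux is pushed from hundreds into thousands of tag counts per cell, where it can start treating singlets as doublets. I have fifteen. Even if every added read remains as productive as the first ones, seven times the sequencing takes me only to about 105, around the level at which most callers work well.

The doublet figure raises no alarm either. Five thousand cells imply about 4% in total, and two thirds of those should combine different stages, so I expect roughly 2.7% to be visible. Calling 2% with such sparse counts is unsurprising.

The straightforward reading is that many cells have too few tag molecules counted to be assigned. With so little duplication, the library has more to give, and my supervisor's suggestion is right.

I will place the order, combine both runs before counting unique molecules, and use HTODemux again on the same barcodes. After my normal look at the singlet, doublet and negative totals, I will move on to comparing the stages.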